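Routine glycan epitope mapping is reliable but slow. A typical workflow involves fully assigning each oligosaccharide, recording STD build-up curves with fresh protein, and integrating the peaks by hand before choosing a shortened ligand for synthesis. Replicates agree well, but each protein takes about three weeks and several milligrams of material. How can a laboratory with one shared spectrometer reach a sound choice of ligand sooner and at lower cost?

Test the candidate shortened ligands directly, and keep detailed mapping for cases where it could change the choice. Since replicates agree well, much of those three weeks probably buys unnecessary precision.

Start with a few purchased or enzymatically trimmed fragments and rank them against the parent by competition, using fluorescence polarisation, ELISA or BLI. This usually takes a day or two and well under a milligram of protein. It also shows which residues are needed, whereas STD shows only which nonexchangeable protons are close to the protein.

Where fragments are unavailable, begin with one STD spectrum at a short saturation time, about 0.5 to 1 second, plus a ligand-only control. Use 10 to 20 µM protein and about 1 mM ligand in a 3 mm tube. Assign only the anomeric and other resolved reporters from published shifts, integrate with a saved template, and queue samples overnight. Stable protein can be recovered by buffer exchange and reused after checking it with a reference ligand.

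Relaxation differences bias single-time measurements, so classify signals only as strong, weak or undetected. Don't drop a residue on silence alone, since it may bind through hydroxyls or positions your reporters miss. If only the terminal sugar shows, test its methyl glycoside and a linkage isomer against the parent before synthesis. If only the parent binds, keep the neighbouring sugar and its linkage. Return to full assignments and build-up curves when overlap hides a decisive residue or STD and competition disagree.

Before switching, reanalyse a few finished projects using just one saturation time and the reporter peaks. If you would have chosen the same ligands, and they bound well, you have validated the shortcut without any spectrometer time.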